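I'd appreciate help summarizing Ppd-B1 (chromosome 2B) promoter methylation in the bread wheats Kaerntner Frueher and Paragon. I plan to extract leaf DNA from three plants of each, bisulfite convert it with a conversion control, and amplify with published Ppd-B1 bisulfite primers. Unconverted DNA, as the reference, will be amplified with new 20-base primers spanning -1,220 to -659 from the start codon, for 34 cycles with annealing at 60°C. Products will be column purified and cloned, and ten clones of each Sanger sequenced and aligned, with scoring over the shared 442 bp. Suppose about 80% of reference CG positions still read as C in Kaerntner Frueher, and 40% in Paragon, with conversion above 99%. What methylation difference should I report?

Let's start with what the scoring assumes: the reference and bisulfite reads must represent the same sequence. Bread wheat is hexaploid, so our new primers might also amplify the 2A and 2D copies. A CG present only in those copies could then be wrongly scored as unmethylated in 2B.

How much would that take? To turn a true 80% into 40%, about half the reference CG positions would have to be spurious, and in Paragon alone. That is far-fetched. We are also sequencing individual clones, so other copies should stand out by their substitutions and indels. We can compare them with the known Ppd-B1 sequence and discard them, while the published bisulfite primers determine where the methylation signal comes from.

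Next, plants also methylate CHG and CHH sites, so our figure applies specifically to CG. Conversion failure below 1% cannot explain the gap. Finally, Ppd-B1 copy number varies among wheats, so each percentage averages over whichever copies amplify. That still gives us a valid comparison.

We should report CG methylation over the shared 442 bp as about 80% in Kaerntner Frueher and 40% in Paragon leaves, a difference of about 40 percentage points, or roughly twofold, with the values for each plant alongside.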